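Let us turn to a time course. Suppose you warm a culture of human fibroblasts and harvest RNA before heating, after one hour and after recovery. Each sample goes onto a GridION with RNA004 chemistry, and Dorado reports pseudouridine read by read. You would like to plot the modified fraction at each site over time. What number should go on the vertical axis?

Plot Dorado's modified fraction among classified, reference-matching reads, minus the false-positive rate for that same 9-mer in identically processed unmodified RNA. You might expect U-to-C miscalls to confirm each site, but on RNA004 even fully modified positions may show hardly any. So don't demand them, and don't count Cs as modified, because they could reflect variants or mismapping. Call a site high confidence only when an independent method supports it. Labs disagree on how well this holds, and partial occupancy remains unproven, so check your sites with matched modified and unmodified oligonucleotides.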